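How untreated is an untreated sample? Truncated mitofusin-2, a protein that pairs up when given GTP, holds on to bacterial nucleotide through an ordinary purification. Most of it is therefore paired before the experiment starts, and adding nucleotide appears to cause little assembly.

Likewise, an enzyme harvested from bacteria can carry activating phosphates, probably attached by the host's kinases. A kinase supplied afterward then seems unnecessary, so a fair test begins by stripping the enzyme with a phosphatase. The first control has had a hidden dose, and the second probably has too.

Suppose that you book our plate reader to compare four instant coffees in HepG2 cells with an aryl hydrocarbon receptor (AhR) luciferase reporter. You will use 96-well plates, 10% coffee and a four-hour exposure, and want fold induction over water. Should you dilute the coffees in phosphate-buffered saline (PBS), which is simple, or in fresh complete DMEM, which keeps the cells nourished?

The diluent also reaches your controls, so any activity in it gives them a head start. DMEM is to these cells what the bacteria are to those proteins, and it would make the coffees seem weaker than they are. Since this source lies outside the cells, a rinse takes the place of chemical stripping.

We recommend PBS. DMEM kept in the dark can still produce about 200–300 times as much reporter signal, and the 10% fetal bovine serum in complete medium suppresses that by an amount you cannot count on. Rinse gently, add 100 µL of treatment in warm calcium- and magnesium-free PBS, and confirm after four hours that the cells remain attached. Reserve a second plate for pure adult human serum, whose background is only slightly higher. Rankings can invert between these fluids, so state which produced each result.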